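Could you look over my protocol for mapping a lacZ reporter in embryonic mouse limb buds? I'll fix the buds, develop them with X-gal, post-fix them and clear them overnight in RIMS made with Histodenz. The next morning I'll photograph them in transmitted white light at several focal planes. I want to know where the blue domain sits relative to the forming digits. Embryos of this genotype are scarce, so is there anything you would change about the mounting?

Your mounting plan suits this experiment. I would question RIMS if you were trying to detect faint fluorescein, rhodamine or Alexa Fluor 488. Histodenz is iohexol, which suppresses the fluorescence of those dyes, and I would then suggest comparing it with a lower-iohexol medium such as OPTIClear.

You are photographing an X-gal precipitate in transmitted light. Its blue colour comes from absorption, so your map doesn't depend on anything fluorescing. There is no reason to spend scarce embryos on that comparison.

Wash out the fixative, then leave the buds in enough RIMS to cover them generously until they are evenly clear. Mount them in the same solution, using a spacer so that the coverslip doesn't flatten the digits. Orient every bud the same way, set the white balance on an empty field and choose an exposure that doesn't saturate the background. Take focal planes through the whole blue domain, keeping the outline of the limb in the frame.

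Go ahead with the RIMS you already make.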